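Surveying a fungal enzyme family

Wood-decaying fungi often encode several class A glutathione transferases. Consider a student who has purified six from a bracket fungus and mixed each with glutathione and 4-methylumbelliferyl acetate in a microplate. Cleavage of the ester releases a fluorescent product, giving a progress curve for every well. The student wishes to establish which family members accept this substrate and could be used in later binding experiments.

Such a plate answers only half the question. Despite their name, these enzymes can cleave the ester slowly in the absence of glutathione. Supplying it makes some faster and others apparently inactive, so the survey may overlook useful proteins.

Assay each isoform at both zero and 5 mM glutathione, allowing an hour with 2 µM enzyme and 200 µM substrate. Subtract a separate enzyme-free blank for each condition, since glutathione also releases product. A clear net initial rate under either condition qualifies the isoform as active. To study binding, omit glutathione and measure how added ligands slow the reaction.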